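A close fit to pollutant uptake by plastic is easily read as proof of a sound rate constant. But an exponential forced through zero swallows the rapid initial burst by raising that constant, and can even reverse the ranking of two materials.

In MRI of brain perfusion, setting the signal of cerebrospinal fluid to zero transfers its real contribution to grey matter. Groups with different fluid volumes may then seem to differ in blood flow. An imposed simplification can thus corrupt comparisons.

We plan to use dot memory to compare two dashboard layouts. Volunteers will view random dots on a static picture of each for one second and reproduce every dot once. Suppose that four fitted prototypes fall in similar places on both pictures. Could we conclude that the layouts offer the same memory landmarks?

Here the imposed simplification is four points, and, like the rate and the flow, their positions absorb what is left out. Different sets of landmarks could collapse into similar compromises, so a real design difference might be missed.

Prototype fits can undercount as well as mislocate, even with their points moved to corners. Compare whole densities instead.

1. Seed about 500 random chains per layout.
2. Hand each response to a new viewer for about 20 rounds, extending until stable.
3. Smooth both maps at about 0.04 of image size, expecting graded structure near edges and vertices.
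4. Compare peaks that survive split halves and other widths, keeping exposure and smoothing matched and reporting both.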